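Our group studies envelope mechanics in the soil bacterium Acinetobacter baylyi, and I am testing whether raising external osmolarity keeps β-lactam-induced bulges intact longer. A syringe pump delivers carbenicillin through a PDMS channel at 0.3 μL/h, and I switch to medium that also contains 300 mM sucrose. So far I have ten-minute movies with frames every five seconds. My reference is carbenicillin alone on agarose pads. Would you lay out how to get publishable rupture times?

The most important change is your reference. Membrane tension in a bulge is pR/2, where p is turgor pressure and R is radius, so growth carries it toward rupture. Very gentle flow can detach a bulge, halting growth and letting it persist. Your present design cannot tell that apart from protection by sucrose.

1. Collect a flow-only control in the same channel design at 0.3 μL/h, with the same carbenicillin and a switch to sucrose-free medium. Judge sucrose against this.
2. Film both conditions at least every two seconds. Extend the recordings, since bulges may last tens of minutes.
3. Set time zero when the fitted radius crosses a resolvable threshold, such as 0.2 μm. For cells with several bulges, time the first to burst.
4. Inspect each bulge's connection throughout. Call it detached once a gap appears or it moves on its own, then track bulge and cell separately. Look closely at any that stop enlarging.
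5. End timing at rupture and take the radius from the previous frame. Tally separately events shorter than one frame or one second, whichever is longer. Censor bulges swept out of view or intact at the end.
6. Analyze detachment as an outcome competing with rupture. Give its frequency in each condition, and display lifetimes with and without detached bulges. Merely removing them introduces bias, because longer life allows more time to detach.
7. Use bootstrap intervals and a distribution-free comparison, as lifetimes tend to be roughly exponential.
8. Plot radius against time for your most persistent bulges. Flattening after separation points to detachment. If attached control bulges also outlive those on pads, examine other platform differences and repeat with the pump slowed or off.

These scoring rules are precautions based on limited E. coli evidence and are not a validated correction. If your bulges stay attached, do not assume that the effect applies.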